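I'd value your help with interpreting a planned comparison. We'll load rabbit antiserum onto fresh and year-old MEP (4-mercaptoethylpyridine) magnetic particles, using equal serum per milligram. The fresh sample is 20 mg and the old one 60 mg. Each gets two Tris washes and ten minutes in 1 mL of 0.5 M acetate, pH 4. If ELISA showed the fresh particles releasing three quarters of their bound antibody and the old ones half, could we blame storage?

Your samples differ in their ratio of solid to liquid as well as in age. In a closed vessel, protein divides itself between surface and solution, and the more surface there is per millilitre, the larger the share that tends to remain bound.

The fresh particles will be eluted at 20 mg/mL and the old ones at 60. That difference alone can take release from about three quarters to about half, so you could end up throwing out perfectly good stock. The effect isn't consistent across labs, and you should measure it with your own material.

For dense MEP suspensions, particle concentration and acetate strength can be more influential than pushing the pH below 4, so I wouldn't try to rescue the old lot with extra acid. Nor would I revert to the 50 mM column buffer. It gives cleaner antibody, but can release under a fifth even at 20 mg/mL, probably for want of buffering, salt or both.

Keep your 0.5 M acetate and elute the 60 mg sample in 3 mL, so that both are at 20 mg/mL. Alongside them, run some fresh particles at 60 mg/mL, which should show what crowding does by itself. Suspect storage only if the old particles still lag at matched concentration and loading.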